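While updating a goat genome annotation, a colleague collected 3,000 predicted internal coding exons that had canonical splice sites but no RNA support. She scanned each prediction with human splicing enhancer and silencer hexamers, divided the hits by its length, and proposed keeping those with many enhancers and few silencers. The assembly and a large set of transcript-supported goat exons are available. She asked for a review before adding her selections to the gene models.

The selection should be redone with each prediction measured against its neighboring introns. A stretch can be poor in silencers simply because its whole region is. Real exons tend to carry more enhancers and fewer silencers than their flanks, while most pseudo-exons resemble theirs. Her calculation misses that difference, and the loss is greatest for silencers.

She should run these steps once per motif list, preferably using hexamers combined from several sources.

1. Extract the prediction on the sense strand and remove 3 nucleotides from each end.
2. Extract 100 intronic nucleotides on either side, leaving out the 20 just before the exon and the 6 just after it, where splice signals skew composition. Flag exons under 46 nucleotides and introns under 126 as outside the established range.
3. Scan the three pieces separately and mark every position within a match, counting it once even where matches overlap.
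4. Divide marked positions by total positions to obtain De for the exon and Di for the pooled flanks.
5. Compute (De − Di) / max(De, Di), assigning zero when neither has coverage.

A positive enhancer value and a negative silencer value support a prediction. In humans, expect real exons to average roughly +0.25 and −0.4, with pseudo-exons near zero.

Support for this approach comes from human coding exons, so she needs to check that it transfers. She can score the supported goat exons alongside repeat-free intronic pseudo-exons with good splice sites, then cross-validate cutoffs starting near +0.14 and −0.22. Logistic regression on both contrasts and splice-site strength could supply one ranking, but that combination is untested and should be compared with her original scores on held-out data.

Predictions within repeats deserve controls from the same repeat family. Terminal exons and those with variable boundaries need another approach. Finally, weak scorers should remain unresolved, because young or rarely included exons often stand out less.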